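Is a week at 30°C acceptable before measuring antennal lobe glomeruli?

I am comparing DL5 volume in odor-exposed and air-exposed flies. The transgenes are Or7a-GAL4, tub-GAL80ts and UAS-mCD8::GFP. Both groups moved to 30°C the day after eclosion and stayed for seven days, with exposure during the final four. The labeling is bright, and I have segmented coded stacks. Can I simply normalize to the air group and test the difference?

Images like yours arise because warming inactivates GAL80ts, which frees GAL4 to express whichever UAS transgenes the fly carries. Membrane GFP then outlines the receptor axons, and their combined territory gives the volume you segment.

Whether that shift is too harsh depends on what else gets expressed. When flies also carry UAS-TNT for silencing, a hot week starting soon after eclosion can produce enough tetanus toxin light chain to harm the axons and distort the outline. In that case, you would age the adults for about eight days at 17°C and induce for only about four at 27.5°C.

Your only UAS transgene is the GFP reporter, so there is no toxin dose to reduce and no reason to repeat the experiment on that schedule. Temperature can affect physiology in its own right, but your two groups shared it.

So yes, proceed. Take one value per fly, divide it by the median of the air group, and use your usual two-group test. Report the effect size along with the flies' age and temperature.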